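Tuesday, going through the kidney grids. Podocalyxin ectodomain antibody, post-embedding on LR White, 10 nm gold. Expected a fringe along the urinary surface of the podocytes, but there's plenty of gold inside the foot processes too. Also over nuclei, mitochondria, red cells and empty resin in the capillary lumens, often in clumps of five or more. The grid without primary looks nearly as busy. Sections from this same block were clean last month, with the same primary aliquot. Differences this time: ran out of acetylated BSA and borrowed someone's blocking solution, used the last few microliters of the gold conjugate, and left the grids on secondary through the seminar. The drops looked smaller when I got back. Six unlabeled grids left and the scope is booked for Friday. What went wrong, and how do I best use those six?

Most likely the secondary started drying during the seminar, concentrating and clumping the gold. Aggregates in the last of the vial come next, then the borrowed blocker. The busy no-primary grid and gold on empty resin put the fault in detection or blocking, so I can't read anything into the label inside the foot processes.

I'll get fresh conjugate and acetylated BSA and fix all three at once:

- On Wednesday, I'll run two grids, one with primary and one without, using last month's blocking recipe and dilutions. The secondary gets one timed hour on 30 to 50 µl drops in a sealed humid chamber, followed by six 5 minute buffer washes and water rinses.
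- On Thursday, I'll use two more, after begging ten minutes of scope time to check the first pair. If those are clean, both get primary. If clumps persist, I'll briefly spin the diluted conjugate at low speed and use the top. Scattered single particles would call for halving its concentration and blocking longer.
- The last two stay in reserve until after Friday.

If I can't find acetylated BSA, I'll use 1% BSA with 5% normal serum from the secondary's host. Success means a fringe on the urinary surface, nearly bare resin and an empty control. The block is good, so at worst I cut more sections.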